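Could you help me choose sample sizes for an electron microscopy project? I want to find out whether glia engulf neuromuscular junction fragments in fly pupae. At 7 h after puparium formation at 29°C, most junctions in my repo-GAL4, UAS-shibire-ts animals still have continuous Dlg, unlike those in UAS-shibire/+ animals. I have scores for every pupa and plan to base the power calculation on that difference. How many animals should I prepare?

Hold off on the calculation until you know how much of that difference belongs to shibire. Pupae carrying just repo-GAL4 can retain about half to two-thirds of their junctions at this stage. You could be preparing to section a phenotype of the driver stock.

First, cross the driver to your background strain and repeat both existing genotypes beside it. Grow them at 18°C, warm the white prepupae together, and score as before. Take experimental arrest minus whichever control is higher, with an interval that treats the pupa as the sampling unit. Plan from that excess and its uncertainty. Do not borrow my rough baseline, which rests on little evidence. Yours may be negligible.

If your baseline is high, backcross or switch drivers, since no sample size lifts the ceiling on the effect. Start testing Gliotactin-GAL4 alone now.

Book the microscope once an excess holds with a low-baseline driver. Include driver-only specimens and sample at 2-5 h, before most glial processes retreat. Arrest does not demonstrate engulfment, so use a small pilot of that readout to set your final numbers.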